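Watching a tiny step in a polymer film flatten is a way to measure viscosity. On a nonstick coating, though, the film also slides. A model that forbids sliding credits the extra speed to a runnier liquid, and fits beautifully. Tell a calculation something wrong, and it may simply move the mistake into its answer.

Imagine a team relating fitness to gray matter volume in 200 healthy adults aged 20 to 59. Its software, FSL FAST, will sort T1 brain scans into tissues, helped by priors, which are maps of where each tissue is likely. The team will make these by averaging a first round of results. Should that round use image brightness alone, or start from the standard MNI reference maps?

The second route hands every calculation the same preconception, and averaging is poor protection against errors that agree. The reference maps correspond to the ban on sliding, and the tissue volumes to the viscosity. The film cannot tell us the direction, but FAST appears to overcount white matter and undercount gray, the very quantity this team wants.

Unlike the ban, these maps would apply only at the outset. Even so, they bias FAST, and part of that bias passes into priors averaged from its output.

The team should therefore begin with brightness alone. It should align the resulting tissue maps within ten-year age bands, average them, and segment everyone again with the appropriate band's priors. These should guide both the start and the final classification, which means adding the `-P` option to `-A` and `-a`.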